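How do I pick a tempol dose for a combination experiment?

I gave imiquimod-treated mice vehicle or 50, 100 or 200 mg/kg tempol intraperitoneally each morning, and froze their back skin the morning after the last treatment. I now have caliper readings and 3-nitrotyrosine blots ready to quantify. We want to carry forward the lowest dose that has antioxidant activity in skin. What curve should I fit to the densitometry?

Best answer: Before fitting anything, get new skin taken about 30 minutes after an injection at each dose. In this model, tempol lowers 3-nitrotyrosine within half an hour, but the signal is back at diseased levels a day later, even in mice whose inflammation improves. Your next-morning samples could give a flat curve across active doses.

Repeat the course, take the final caliper readings, and then inject once more. Treat vehicle mice identically, match the time since cream application, and stagger the animals so that each waits equally long. Snap-freeze the skin immediately after euthanasia. Extract in 2% SDS with protease inhibitors, load about 50 µg, and divide each whole-lane signal by GAPDH.

Once you have confirmed that diseased vehicle skin exceeds healthy skin, plot the reduction from vehicle against dose. Choose using both that plot and your disease readouts.

The evidence for this timing is limited and applies to 200 mg/kg, so pilot early, intermediate and pre-dose collections before calling a lower dose inactive. Put the interval on your graph.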